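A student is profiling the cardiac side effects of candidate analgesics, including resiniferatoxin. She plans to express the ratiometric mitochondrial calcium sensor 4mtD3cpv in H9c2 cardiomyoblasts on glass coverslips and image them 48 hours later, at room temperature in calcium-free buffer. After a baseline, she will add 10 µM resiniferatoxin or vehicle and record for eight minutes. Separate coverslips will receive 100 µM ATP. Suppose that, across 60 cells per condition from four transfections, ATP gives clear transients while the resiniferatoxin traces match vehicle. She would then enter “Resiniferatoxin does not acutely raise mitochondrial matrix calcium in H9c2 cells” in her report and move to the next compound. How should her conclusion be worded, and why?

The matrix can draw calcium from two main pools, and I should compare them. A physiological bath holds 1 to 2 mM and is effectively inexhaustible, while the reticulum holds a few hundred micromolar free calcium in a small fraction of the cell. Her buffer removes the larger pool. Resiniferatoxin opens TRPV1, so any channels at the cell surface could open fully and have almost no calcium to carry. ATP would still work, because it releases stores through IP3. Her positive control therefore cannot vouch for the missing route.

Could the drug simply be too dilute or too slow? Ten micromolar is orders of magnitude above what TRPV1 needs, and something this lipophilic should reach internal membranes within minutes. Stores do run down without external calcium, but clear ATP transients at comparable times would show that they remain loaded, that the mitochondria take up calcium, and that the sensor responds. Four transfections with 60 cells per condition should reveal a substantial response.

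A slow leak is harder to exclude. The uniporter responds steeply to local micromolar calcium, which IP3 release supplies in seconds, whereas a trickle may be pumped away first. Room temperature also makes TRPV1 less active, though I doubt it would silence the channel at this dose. Would her sensor notice the little that did reach the matrix? 4mtD3cpv is half-saturated at around 0.6 µM, several times the resting level, so a slight upward creep might hardly shift its ratio. ATP shows only that it can report a surge. Sixty flat traces could therefore mean either no effect or the same small effect missed sixty times, and that doubt applies even within her calcium-free conditions.

I cannot choose between those readings from principles. What tips the balance is experimental evidence, from a limited base: in H9c2 cells this dose can give a gradual rise that shows with the more sensitive mito-R-GECO1 while 4mtD3cpv stays flat. A few coverslips expressing that sensor would reveal whether hers behave likewise.

Her entry risks being a false negative, and should read: “Whether resiniferatoxin acutely raises matrix calcium is unresolved. No response was seen in calcium-free buffer with 4mtD3cpv, which reported ATP transients but may miss a small, slow rise. Calcium entry was not examined.” She should rerun resiniferatoxin against vehicle with mito-R-GECO1 before moving on.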